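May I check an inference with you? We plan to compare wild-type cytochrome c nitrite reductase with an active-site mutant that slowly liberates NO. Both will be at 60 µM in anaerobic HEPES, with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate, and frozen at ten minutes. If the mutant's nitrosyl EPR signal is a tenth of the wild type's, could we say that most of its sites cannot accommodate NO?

You would be comparing snapshots of a lasting complex and one that needs constant renewal from a small pool of reagent. Identical treatment penalises the second, because its sites empty as the pool is used up, however well they can be filled.

The wild type makes a stable nitrosyl in seconds, while your mutant spends its dye replacing NO. Variants can also form the nitrosyl slowly: with a 30-minute half-life, ten minutes completes only a fifth of the process. Both effects would make usable sites appear blocked.

To learn what the mutant can hold, force the equilibrium toward bound NO. Reduce for 30 minutes, add 1.8 mM of the NO donor DEANO from anaerobic alkaline stock, and keep it capped for another 60 before freezing. If its sites can accommodate NO, the spin count, corrected for dilution, should approach the wild type's.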